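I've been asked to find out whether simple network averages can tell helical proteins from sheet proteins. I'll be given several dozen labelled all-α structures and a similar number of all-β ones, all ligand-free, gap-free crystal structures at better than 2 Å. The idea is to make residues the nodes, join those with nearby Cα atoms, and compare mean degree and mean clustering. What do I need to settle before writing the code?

I should scan the cutoff before passing judgment on either average. If I just borrowed the conventional 7.0–8.5 Å, I would see overlapping classes and blame the statistics for something the cutoff did. The separation lies near 5.5 Å. It emerges below roughly 6 Å and has broken down by 5.0 Å, so a scan in whole ångströms could miss it.

My code will therefore loop over 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, always retaining chain neighbours. Each pass needs k, which is twice the links per residue, and C, which is the average fraction of a residue's neighbour pairs that are linked. I'll train a logistic regression on those two and test it on families I kept aside.

If the useful window proves too narrow, I'll test networks restricted to chemical interactions, which work over a wider range. If nothing separates, I'll inspect coordinates and labels before trying other measures. Otherwise, I'll adopt the best cutoff and state the window around it.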